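Many processes deliver most at moderate drive and less when forced. Yeast can be engineered to destroy a chosen protein, using a receptor that links it to the disposal machinery. Very abundant receptor can leave more protein behind, possibly because separate receptors occupy each partner without joining them. Supplying more of what drives a process can thus undermine it.

**Exercise.**

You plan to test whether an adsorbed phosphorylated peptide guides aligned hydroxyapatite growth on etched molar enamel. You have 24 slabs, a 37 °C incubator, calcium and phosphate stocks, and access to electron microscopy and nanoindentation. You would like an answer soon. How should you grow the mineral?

**Solution.** The open choice is how hard to drive growth, and forcing it may favour a competing route. Here calcium and phosphate correspond to the receptor, and aligned crystals to successful protein removal. A strongly supersaturated buffer can leave disordered mineral on coated and bare enamel alike, probably through spontaneous precipitation, so a capable peptide would look useless. Trace fluoride is no guarantee against this.

Start with a slower-depositing medium, such as artificial saliva, and record its composition. Include uncoated and unmodified-peptide controls, which should gain little mineral. Replace the medium daily and sample at three and six days. Look in cross-section for aligned crystals continuous with the enamel, confirm repair by hardness, and withhold any rejection until the six-day samples are in.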